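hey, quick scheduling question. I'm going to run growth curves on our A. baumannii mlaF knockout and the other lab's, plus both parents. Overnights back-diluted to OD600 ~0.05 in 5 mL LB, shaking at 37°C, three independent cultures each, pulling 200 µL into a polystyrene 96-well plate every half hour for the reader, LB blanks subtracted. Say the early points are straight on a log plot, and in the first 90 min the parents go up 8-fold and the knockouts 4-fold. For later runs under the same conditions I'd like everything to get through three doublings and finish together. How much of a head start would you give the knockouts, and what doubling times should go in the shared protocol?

On those numbers, I'd give the knockouts 45 minutes. An 8-fold rise is three doublings in 90 minutes, so the parents double every 30 minutes. A 4-fold rise is two doublings, so the knockouts double every 45 minutes and need 135 minutes to get through three.

The thing I'd wonder about with an mlaF mutant is whether OD tracks cell number, since an envelope defect can change cell size or shape, or leave debris that scatters light. But a constant difference in scattering per cell cancels when you calculate a fold change within a strain. To distort the slope, it would have to keep changing through the run, and accounting for the whole gap would take a twofold drift relative to the parents in 90 minutes, smooth enough to leave the log plots straight. Nothing you describe suggests that. Besides, you're scheduling by OD and repeating the same conditions, so any such effect is already built into the times you measured.

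The knockouts' third doubling does run past your 90-minute window, but it only takes them from about 0.2 to 0.4. The parents cover that range at full speed, and shaken LB should support it comfortably.

For the protocol, I'd write: "Doubling times by OD600 in LB at 37°C with shaking are about 30 minutes for the parents and 45 minutes for the mlaF knockouts. Back-dilute the knockouts to 0.05 at time zero and the parents to 0.05 at 45 minutes. Finish all cultures at 135 minutes." Keep the parents as overnights until their start time, and take a final knockout reading at 135 minutes, since that falls between their half-hour samples.

The 45-minute head start holds, and everything should finish together at an OD of about 0.4.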